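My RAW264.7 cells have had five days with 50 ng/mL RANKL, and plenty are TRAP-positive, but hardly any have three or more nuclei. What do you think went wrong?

My best bet is density, since TRAP shows that RANKL is working, but fusion needs neighbors without overcrowding. Try 2,500, 5,000 and 10,000 cells per cm² in alpha-MEM with 10% FBS, replacing medium and RANKL every two days. Stain on days 4 through 7, because fusion may simply be late and giant cells die quickly once formed.

If no density works, suspect the cells, as RAW264.7 lose fusion capacity with passage and overgrowth. Compare an early vial alongside yours.

Weak RANKL or an unfavorable serum lot can also give TRAP without fusion, so include wells with a fresh aliquot at 100 ng/mL and another serum. If everything fails, use marrow macrophages with M-CSF and RANKL.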